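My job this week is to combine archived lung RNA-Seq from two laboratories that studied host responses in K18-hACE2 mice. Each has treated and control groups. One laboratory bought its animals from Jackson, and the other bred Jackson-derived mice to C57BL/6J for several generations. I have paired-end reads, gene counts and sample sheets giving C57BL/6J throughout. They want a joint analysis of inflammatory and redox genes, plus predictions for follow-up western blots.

Before I merge anything, I need an Nnt call for every mouse. C57BL/6J has a loss-of-function deletion there, but this transgenic line was founded on a cross with SJL/J, which does not. A purchased cohort could consist entirely of carriers, and backcrossing may leave some behind. Neither sample sheet answers the question.

The gene counts will not answer it either. The deleted allele still produces RNA, and the standard reference genome is itself C57BL/6J. I will work from the raw reads.

First, I will take exons 2 and 9 from a full-length Nnt transcript. Exon 2 is retained and exon 9 is lost, although numbering varies, so I must confirm that my target lies inside the deletion.

Second, I will use BBDuk to find exact 31-base matches to each exon in each animal, counting a pair once if either mate matches.

Third, I will make the calls. Clear support for both exons means a carrier. Plenty of exon 2 with no exon 9 indicates homozygous deletion. Little of either means unknown.

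Fourth, I will test every zero. The expected count is the animal's exon 2 count, times the exon 9 to exon 2 ratio in similarly prepared carriers, divided by two to allow for a heterozygote. It must comfortably exceed five.

Fifth, I will request PCR for borderline calls and zygosity.

Genotype then gets its own column, which I will tabulate against laboratory and treatment. Where it varies independently, it becomes a covariate. Otherwise I will report confounding. Background can affect inflammatory responses, but these data cannot isolate Nnt as the cause. Carriers are not pure C57BL/6J, though the allele does not identify the other strain, and deleted animals are not thereby proven pure.

For the blots, I will predict full-length NNT in carriers and none in deletion homozygotes. For unresolved animals, either result is plausible.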